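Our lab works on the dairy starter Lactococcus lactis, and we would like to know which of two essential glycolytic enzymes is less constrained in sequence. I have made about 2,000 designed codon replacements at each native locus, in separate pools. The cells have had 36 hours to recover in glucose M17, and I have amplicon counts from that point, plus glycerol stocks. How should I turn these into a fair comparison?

Go back to the stocks first. Inactive variants may still be present at 36 hours, and whichever enzyme loses them more slowly will look too permissive. Revive both pools and grow them exponentially for about 15 further generations, transferring roughly 1,000 edited cells per variant. Sequence at the start and every five generations, at matched depth. Once the share of edits below about ten reads has stopped climbing in both pools, compare surviving fractions of your designs at that same generation. The timing is uncertain for Lactococcus, so extend growth until both curves flatten.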